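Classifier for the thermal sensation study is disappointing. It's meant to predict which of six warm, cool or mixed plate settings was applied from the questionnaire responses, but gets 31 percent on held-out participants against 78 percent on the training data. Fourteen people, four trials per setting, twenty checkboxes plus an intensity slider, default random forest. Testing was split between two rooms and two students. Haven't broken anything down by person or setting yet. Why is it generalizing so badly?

Most likely the forest is learning individual response habits, since 336 trials come from only fourteen people. Still, 31 percent beats the 17 percent chance level.

Compare leave-one-person-out validation with random trial splits. If random splits do much better, standardize intensity within each person and merge checkboxes into warm, cool and pain scores. People may tick different words for the same change, which centering each checkbox can't fix. To check, calculate the 15 distances between settings from each person's tick proportions. If those correlate across people while the proportions don't, suspect vocabulary. If both validations are poor, try a minimum leaf size of five or regularized logistic regression.

Next, some settings may feel alike. Default forests usually fit training data almost perfectly, so 78 percent, unless it's out-of-bag, suggests identical answers for different settings. Check the confusion matrix and fall back on warm, cool and mixed.

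Finally, split accuracy by room and student. If one lags, check its setting labels, instructions and actual plate temperatures.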